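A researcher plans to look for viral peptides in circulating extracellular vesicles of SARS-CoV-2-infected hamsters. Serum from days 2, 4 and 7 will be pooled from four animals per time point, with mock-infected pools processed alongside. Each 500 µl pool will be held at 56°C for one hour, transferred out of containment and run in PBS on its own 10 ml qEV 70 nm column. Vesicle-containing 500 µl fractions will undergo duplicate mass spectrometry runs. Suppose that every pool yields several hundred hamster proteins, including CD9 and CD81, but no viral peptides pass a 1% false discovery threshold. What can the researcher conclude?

I first wonder what the heating does besides inactivating virus. An hour at 56°C denatures some proteins and could aggregate or damage vesicles. To explain the blank, though, it would have to remove most of the relevant cargo. Vesicles largely tolerate this temperature, small aggregates still elute early, and denatured proteins still yield peptides. Recovering CD9, CD81 and hundreds of other proteins argues against wholesale loss.

The other handling steps mainly affect sensitivity. Clotting adds platelet vesicles, which also carry CD9, while pooling can dilute one positive animal fourfold. Tubes and resin adsorb some material, and the column dilutes the sample, disfavors the smallest vesicles and lets large lipoproteins through. PBS salts suppress ionization unless removed, but the host identifications suggest adequate cleanup. Together these could hide a trace viral protein, though hardly an abundant one, and little may circulate in this mainly respiratory infection.

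Assuming infection was confirmed and viral sequences were searched, I would conclude that viral proteins were undetectable in these serum vesicle fractions on days 2, 4 and 7, and are unlikely to be major cargo. Trace amounts remain possible. Targeted mass spectrometry with labeled spike and nucleocapsid peptide standards would put a number on that limit.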